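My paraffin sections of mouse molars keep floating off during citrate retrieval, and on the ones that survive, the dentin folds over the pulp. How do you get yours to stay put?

The biggest gain usually comes from gentler retrieval. Boiling makes dentin collagen shrink and pull off the glass, so try citrate at pH 6 in a 60°C water bath overnight, in a sealed jar, and let the slides cool in the buffer.

Good contact matters almost as much. Cut at 4 to 5 µm with a fresh blade and float on clean distilled water at 42 to 45°C until the dentin lies flat. Collect on fresh charged slides, drain upright, dry flat overnight at 37°C, then bake at 60°C for one to two hours. Keep gelatin out of the bath, since it masks the charge.

If the block cuts grittily or the dentin is folded before retrieval, suspect incomplete decalcification. Adult mouse jaws generally need two to four weeks in 10% EDTA at pH 7.4, with agitation and changes every two or three days. An X-ray confirms the endpoint. For existing blocks, soak the face on wet ice for 20 minutes before cutting.

Should sections still lift, try a stronger adhesive slide such as TOMO, or switch to proteinase K at 10 to 20 µg/mL for 10 to 15 minutes at 37°C. Compare methods on spare sections with a positive control, because some epitopes won't survive digestion.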